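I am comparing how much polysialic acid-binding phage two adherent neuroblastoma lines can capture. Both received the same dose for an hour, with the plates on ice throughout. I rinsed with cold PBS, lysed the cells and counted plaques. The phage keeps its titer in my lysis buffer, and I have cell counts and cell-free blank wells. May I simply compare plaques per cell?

Your plates stayed on ice, where cells bind phage without internalizing it, so this is a binding assay. Surface phage misleads when cells are incubated warm and lysate plaques are read as uptake. That situation calls for displacement with soluble polysialic acid and subtraction of an unlysed control. Here, those steps would remove the very thing you want to count. Go ahead as planned. Subtract the cell-free blank, divide by cell number, and compare the lines across independent replicates, reporting the result as bound plaque-forming units per cell.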